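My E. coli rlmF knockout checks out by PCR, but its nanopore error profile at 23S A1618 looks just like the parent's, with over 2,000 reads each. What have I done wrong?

Probably nothing. RlmF makes m6A at 1618, and with RNA002 and ELIGOS that site is normally missed even in wild type, so parent and knockout can look alike at any depth. A2030, the other m6A in 23S, is normally called, but seeing it doesn't mean you can see 1618. This pattern may not hold in every lab or pipeline, so check both sites by comparing the parent with an unmodified 23S transcript, if you have one. If those also match at 1618, your readout cannot see this site.

Reanalyse before growing anything. With RNA004 data, rerun Dorado with its all-context m6A model and compare modkit fractions. If the model sees both sites, 1618 should fall in the knockout while 2030 holds. With RNA002, compare current and dwell time using Nanocompore or Tombo, though these may miss it too. Look about five bases either side, and confirm the coordinate in your reference, since numbering can shift between operons.

If both strains look methylated, suspect a sample swap or a surviving gene copy. Junction PCR can pass despite a duplication, so use primers inside rlmF on the culture you sequenced. If both look unmethylated while 2030 is clear, check the parent too, though the model may simply miss that context.

If it stays ambiguous, use a site-specific assay such as SELECT, or nucleoside LC-MS on purified 23S. Expect m6A to roughly halve in the knockout, because RlmJ still methylates 2030.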